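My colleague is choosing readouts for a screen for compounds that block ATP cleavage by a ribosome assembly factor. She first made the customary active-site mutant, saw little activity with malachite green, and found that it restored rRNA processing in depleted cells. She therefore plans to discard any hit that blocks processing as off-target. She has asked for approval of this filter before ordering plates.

This filter could discard your best compounds. Malachite green reports free phosphate, so a mutant that splits one ATP and holds the products can look inactive. If processing needs that single cleavage, the mutant would rescue while a true inhibitor would block it.

First incubate the mutant on stalled precursors with alpha-labelled ATP, denature, and quantify total ADP by thin-layer chromatography against particles lacking the enzyme. About one ADP per bound mutant would undermine the filter's premise. Keep those hits for now, since rescue suggests only that repeated turnover is unnecessary.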